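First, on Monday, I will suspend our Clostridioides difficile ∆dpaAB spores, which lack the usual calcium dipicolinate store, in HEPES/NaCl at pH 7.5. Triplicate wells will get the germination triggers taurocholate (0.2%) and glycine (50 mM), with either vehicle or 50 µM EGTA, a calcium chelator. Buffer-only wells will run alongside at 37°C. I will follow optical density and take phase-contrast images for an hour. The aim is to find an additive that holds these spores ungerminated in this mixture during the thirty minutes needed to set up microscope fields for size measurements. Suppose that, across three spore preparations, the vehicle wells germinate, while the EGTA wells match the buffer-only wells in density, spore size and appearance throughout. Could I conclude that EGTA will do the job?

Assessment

Much of the familiar fall in optical density during germination comes from releasing calcium dipicolinate and taking up water. Spores without that store start out less refractile and give a smaller signal, so a flat trace alone could hide germination. But in the outcome described, the vehicle wells contain the same mutant and detectably germinate, showing that the measurements can see the change. The EGTA wells also match buffer in size and appearance, so the conclusion does not rest on density alone.

I next wonder whether a calcium chelator makes sense for spores with so little calcium to release, and whether 50 µM is enough. Calcium promotes C. difficile germination, and traces can come from reagents or spore surfaces. EGTA binds it tightly at pH 7.5. Wild-type spores could overwhelm a small dose by releasing their stores, whereas these largely lack that source. Binding would liberate at most about 100 µM of protons, which ordinary millimolar HEPES absorbs easily. In any case, the observation would show that this dose suffices across three preparations, whichever metal or step is responsible.

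Could EGTA allow an early, invisible step, or damage the spores so that they never recover? Either would matter for a claim about mechanism or for later outgrowth. The purpose here, though, is to measure their size before germination alters it. Cortex breakdown and core swelling are the changes that would spoil that measurement, and size is being compared directly with untriggered spores. That same comparison would reveal any shrinkage or swelling caused by the additive itself.

Finally, inhibition might be only a delay. Yet the test uses the intended mixture, at a temperature favourable to germination, for twice the time needed, with images throughout. A delay that long is sufficient.

Yes, with those results I would be confident that 50 µM EGTA holds these spores ungerminated in this mixture for the thirty minutes of microscope setup. Monday's experiment can proceed as planned.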